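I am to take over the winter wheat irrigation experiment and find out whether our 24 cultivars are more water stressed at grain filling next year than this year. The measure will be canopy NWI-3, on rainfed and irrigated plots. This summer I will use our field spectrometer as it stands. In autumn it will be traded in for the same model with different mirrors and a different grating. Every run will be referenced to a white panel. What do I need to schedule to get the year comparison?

My first thought is to subtract one year's means from the other's, but year and instrument will change together. In wheat, two configurations of one model that differ in mirrors and grating give correlated but offset NWI-3 values, and I can't count on the panel to remove that. It has only been reported in passing, so I have no size or direction to borrow. I must measure it for our pair.

The urgent job, then, is to get the new unit delivered while we still have the old one and a standing crop.

I will have two people read the same plots at the same moment, covering both rainfed and irrigated canopies. Each unit gets the panel, height, field of view and processing that it will use in its own season.

For each plot and unit I will calculate NWI-3 = (R970 − R880)/(R970 + R880), where R is reflectance at that wavelength in nanometers. Then I will plot new minus old against the index. A high correlation or tight replicates won't satisfy me, since both can coexist with an offset. My yardstick is the smallest year difference we want to detect.

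If there is a systematic gap that matters, I will first try subtracting the mean difference from the new values, or use a fitted line if the gap changes with the index. I will test that on plots left out of the fit, preferably read on another day, and carry the leftover error into the year comparison. I can't assume the correction holds across seasons, so I will ask to delay the trade-in and repeat the pairing next summer.

Negligible differences will mean I pool, and systematic ones will mean I correct and verify. If they are large and erratic, or I get no overlap, I will compare cultivars within each year and report the year difference as confounded. Today I will request early delivery.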